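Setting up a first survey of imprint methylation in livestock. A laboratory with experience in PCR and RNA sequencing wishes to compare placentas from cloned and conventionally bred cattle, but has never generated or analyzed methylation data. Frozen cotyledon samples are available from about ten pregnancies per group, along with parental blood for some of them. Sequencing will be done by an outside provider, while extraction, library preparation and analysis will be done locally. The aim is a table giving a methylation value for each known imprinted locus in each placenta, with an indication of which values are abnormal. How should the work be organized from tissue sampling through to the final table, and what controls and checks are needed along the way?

I would use targeted bisulfite amplicon sequencing, which builds on your PCR experience. Choose 10 to 20 published bovine differentially methylated regions, including H19, KCNQ1OT1, SNRPN, IGF2R, PEG3 and PLAGL1, all mapped to one assembly.

Sample two or three sites per placenta, trimming away maternal caruncle, and record sex, gestational age and donor cell line. Extract DNA and convert 500 ng, mixing groups within batches. Parental SNP genotypes can distinguish alleles and reveal maternal contamination, although for clones the contaminating genotype is the recipient's.

Design 150 to 300 bp amplicons with primers avoiding CpGs and known SNPs. Pilot them on normal placentas and 0, 50 and 100% methylated standards, redesigning biased assays. Then index all samples, including blanks and duplicate conversions, and request at least 1,000 read pairs per amplicon, warning the provider about low base diversity.

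Process reads with Trim Galore and Bismark, without deduplication. Require about 99% conversion at non-CpG cytosines, then average across CpGs and sites for each placenta. Tabulate methylation and depth, flagging values more than both three standard deviations and ten percentage points from the control mean, since normal placenta is not always 50% methylated. With ten controls these flags are provisional, so confirm them from fresh extractions.

Whole-genome enzymatic methyl sequencing is the better, costlier choice if many regions still need locating.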